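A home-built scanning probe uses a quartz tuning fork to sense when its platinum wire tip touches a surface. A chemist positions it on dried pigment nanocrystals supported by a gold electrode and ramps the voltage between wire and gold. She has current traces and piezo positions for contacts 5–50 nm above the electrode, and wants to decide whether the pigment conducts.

The wire collects current from every available path, so at small bias I ≈ (Gp + Gl)V, where Gp belongs to the pigment and Gl to leakage. The fitted slope therefore represents the pigment only where Gl is negligible.

Tunnelling alone would make that true beyond about 2 nm. Actual leakage can reach roughly 20 nm, although observations are inconsistent between setups and some lose it far sooner. She must locate the boundary herself.

Replacing the pigment with insulating vaterite makes Gp effectively zero, leaving Gl. Substituting gold particles confirms that a conductor remains detectable. She should therefore measure both across the pigment's heights, using the same substrate, tip type and settings, in a dry atmosphere after overnight vacuum drying.

Plotting near-zero dI/dV against h = z(contact) − z(electrode) then reveals where vaterite reaches noise while gold stays high. Above that height, a clear pigment slope indicates conduction qualitatively. Below it, the sum cannot be separated, so current establishes neither conduction nor insulation, and she should seek thicker, continuous crystals.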